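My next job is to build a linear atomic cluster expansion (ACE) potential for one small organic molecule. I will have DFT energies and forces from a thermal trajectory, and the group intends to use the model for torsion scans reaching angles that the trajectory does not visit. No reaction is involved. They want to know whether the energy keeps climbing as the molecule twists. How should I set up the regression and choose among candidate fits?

I should fix the one-body terms to isolated-atom energies, fit energies and forces together, and accept a slightly higher test error.

My instinct would be to remove the mean energy, since the molecule stays whole. A held-out set would reward that, or a force-only fit. But held-out frames come from the same trajectory, and they cannot tell me about angles it never reaches. In azobenzene, mean-referenced ACE turns unphysically downhill beyond the sampled torsion angles, although nothing dissociates. With atomic references it stays sensible much further and runs somewhat high. The one-body term makes that difference, though how it does so remains open. A false downturn would give my group precisely the wrong answer.

First, I need E0(Z), the energy of a lone atom of each element Z, using the same functional, basis and other settings as the trajectory.

Second, I hold those terms fixed and make my target E_total − Σ_Z N_Z E0(Z), with N_Z the number of atoms of that element. The targets will sit far from zero, and I must leave them there. Any automatic centering in the fitting script would erase the whole benefit.

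Third, I add λ‖Γc‖² to the loss, with c the coefficients and Γ a diagonal estimate of each basis function's pth derivative. I find the λ with the lowest force error and go slightly stronger. That smooths extrapolation considerably for ethanol's O–H stretch, at some cost in force accuracy.

Fourth, I have to check my own coordinate. The improvement is qualitative, and it is established for that stretch and the azobenzene torsion, so for my molecule this is only the best first choice. I'll compare about ten DFT points along a scan extending beyond the training angles. If the model fails, I'll add data in that region and check a fresh scan. I'll hand over the atom-referenced fit once it passes.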